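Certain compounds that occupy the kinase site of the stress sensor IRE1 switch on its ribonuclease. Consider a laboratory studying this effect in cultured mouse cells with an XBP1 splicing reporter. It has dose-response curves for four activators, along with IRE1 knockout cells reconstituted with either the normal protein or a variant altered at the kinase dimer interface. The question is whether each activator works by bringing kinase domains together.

Most investigators would check expression, treat both lines at one effective dose, and take a silent variant as evidence that dimers are required. However, a kinase's interface and drug pocket can be conformationally coupled. The variant may be silent because little drug is bound, and this can differ from one compound to the next.

1. Establish the affinity of all four activators for both purified proteins, since everything else rests on this. In a time-resolved FRET assay, label the kinase with a europium anti-tag antibody and titrate a fluorescent ATP-site tracer to obtain its Kd, separately for each protein. Compete the tracer off with activator and calculate Ki = IC50 / (1 + [tracer]/Kd). If an IC50 approaches the protein concentration, repeat with less protein, because depletion hides affinity differences.

2. Follow dimerization of both forms in cells, for example by BRET, throughout the reporter dose range. Some compounds can pair even a damaged interface.

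3. Divide variant by wild-type values for Ki, dimerization EC50 and reporter EC50, and inspect unnormalized amplitudes. If binding is fivefold weaker, carry the titration at least fivefold higher, as solubility and cell health allow. A displaced curve can look flat when cut short.

4. Judge each activator separately. With binding intact and dimers abolished, loss of splicing supports dependence and continued splicing supports independence. Loss accompanied by poorer binding is confounded, while splicing accompanied by residual dimers decides nothing. A reporter shift far exceeding the affinity shift is only suggestive until occupancy is shown to be comparable in cells. Ratios from isolated domains cannot serve as correction factors.

5. Ask whether a dimer-enhancing mutation, if available, raises splicing without drug, and whether dimerization and reporter potencies correlate across compounds. Agreement supports a contribution without proving necessity.

If no variant passes both the binding and dimerization controls, describe the responses and leave the requirement open.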